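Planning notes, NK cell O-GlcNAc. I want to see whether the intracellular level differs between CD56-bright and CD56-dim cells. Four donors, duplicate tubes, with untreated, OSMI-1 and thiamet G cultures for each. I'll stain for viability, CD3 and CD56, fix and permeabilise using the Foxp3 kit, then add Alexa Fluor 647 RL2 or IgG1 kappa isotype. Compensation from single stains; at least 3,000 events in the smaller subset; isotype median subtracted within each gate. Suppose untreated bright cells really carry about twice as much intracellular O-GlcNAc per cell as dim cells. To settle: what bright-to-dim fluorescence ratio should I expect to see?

Fluorescence above isotype should scale approximately with accessible O-GlcNAc per cell, and both subsets share a tube, so they receive identical fixation and staining. Could RL2 binding to surface glycoproteins distort the ratio? O-GlcNAc lies overwhelmingly on nuclear and cytoplasmic proteins, including the abundant nucleoporins that RL2 recognises, whereas ordinary surface glycans are poor ligands. Even a surface signal on both subsets equal to a tenth of the dim cells' internal signal would only move 2.0 to about 1.9. Pulling it down to 1.5 would require surface binding to equal that whole internal signal, which is implausible after permeabilisation. I should expect a background-subtracted bright-to-dim ratio of about 2.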